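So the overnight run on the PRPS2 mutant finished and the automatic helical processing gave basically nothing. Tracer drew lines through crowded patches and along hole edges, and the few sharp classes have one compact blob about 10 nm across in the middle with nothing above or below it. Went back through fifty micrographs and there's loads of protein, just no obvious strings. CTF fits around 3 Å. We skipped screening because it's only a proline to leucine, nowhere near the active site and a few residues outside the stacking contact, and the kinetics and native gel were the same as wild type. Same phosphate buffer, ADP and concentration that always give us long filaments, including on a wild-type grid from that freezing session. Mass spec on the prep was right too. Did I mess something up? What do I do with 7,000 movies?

Screening would have caught this, but your movies are probably fine. The mutant most likely doesn't form filaments, and those 10 nm blobs are free hexamers. Losing a proline can shift the neighboring stacking contact without changing kinetics or a native gel, and your wild-type grid argues against bad freezing.

Reprocess the movies as single particles, with no helical symmetry. Blob pick 500 micrographs at 80 to 130 Å, avoiding hole edges, extract in a roughly 250 Å box, and run 2D classification and ab initio in C1. Add a larger pick for any stacked pairs. Then repick everything with templates or Topaz, applying D3 only if the map supports it. Check for preferred orientation early, as that could require tilted data. You may well resolve the altered contact.

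To confirm that assembly also fails in solution, compare mutant and wild type by light scattering at the grid concentration. For future mutants in or beside the contact, screen first and start with blob picking.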